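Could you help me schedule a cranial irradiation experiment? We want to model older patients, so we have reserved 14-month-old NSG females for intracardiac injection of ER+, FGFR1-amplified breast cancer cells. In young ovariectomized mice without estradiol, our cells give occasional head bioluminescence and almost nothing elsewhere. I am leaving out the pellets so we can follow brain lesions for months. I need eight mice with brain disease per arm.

Build the schedule around substantial disease below the neck. At 14 months, most or all mice may develop extracranial metastases without pellets, and removing the ovaries is unlikely to prevent it. The estrogen requirement you saw in young animals may not carry over. Cranial irradiation will leave those tumors untreated, so they could force euthanasia before your brain readout.

Start with a pilot, because this pattern is known from very few lines. Include old mice with and without ovaries, alongside young ovariectomized mice with and without estradiol, and check radiation tolerance. Measure head and body separately for several months, looking for increases above tumor-free background. Set humane limits for body burden, weight loss and mobility, then place the brain readout before most animals reach them.

For enrollment, divide eight by survival times brain incidence among survivors. Provisional values give 8/(0.65 × 0.8), or 16 per arm, which meets your target only on average. Add a margin and update it from the pilot. Finish with blinded parenchymal lesion counts in spaced sections and ex vivo organ imaging.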